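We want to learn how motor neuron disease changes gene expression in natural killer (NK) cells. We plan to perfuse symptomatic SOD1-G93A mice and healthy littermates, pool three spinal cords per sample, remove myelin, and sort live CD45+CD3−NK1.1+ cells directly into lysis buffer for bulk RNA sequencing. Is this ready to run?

Not quite, because one positive marker decides what you call an NK cell, far from the tissues where it earned that meaning. New settings contain cells that nobody tested, and their properties get credited to the intended type. The vessel-labelling driver Cdh5-CreERT2, for example, also marks placental trophoblast, probably because that tissue uses the same gene.

Your untested neighbours are the cord's myeloid cells. If more enter the diseased samples, their RNA will suggest that NK cells have switched on a phagocyte's genes.

In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ cells can be NK1.1-positive. Microglia upregulate its gene, Klrb1c, so Fc blocking is unlikely to help. Even a larger yield wouldn't establish more NK cells.

Laboratories' findings differ, so run a pilot with CX3CR1, F4/80, NKp46 and CD49b added, and backgate your population onto CD45 versus CX3CR1. Then sort CD45-high CX3CR1−F4/80−CD3− cells that carry NK1.1, NKp46 and CD49b together. Collect microglia separately and test them for Klrb1c.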